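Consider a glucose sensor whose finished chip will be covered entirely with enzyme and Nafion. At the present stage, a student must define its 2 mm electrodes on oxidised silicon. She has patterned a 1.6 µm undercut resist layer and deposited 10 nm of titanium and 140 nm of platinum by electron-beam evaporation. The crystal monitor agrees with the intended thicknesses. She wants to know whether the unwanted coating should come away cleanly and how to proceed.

The layer being patterned was evaporated, so it was never thicker than its final 150 nm. The resist stands about ten times higher, and its undercut shadows the sidewalls from the arriving metal. Conventional liftoff is appropriate.

The same ratio deserves suspicion when Nafion is spun into resist openings. There, wet thickness equals dry thickness divided by solids volume fraction and can reach tens of micrometres, so 15–20 µm walls are a reasonable start for separating pads during drying. This chip receives its Nafion as a blanket coat after the resist has gone, which places no demand on resist height.

The student should soak the wafer in a compatible remover until the surplus metal releases, agitating gently. She should then move it to a clean bath without letting it dry, rinse with isopropanol and blow it dry with nitrogen. Microscopy will reveal flakes or missing electrodes, a profiler will confirm the step height, and a resistance measurement will detect shorts. The existing resist process needs no change.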